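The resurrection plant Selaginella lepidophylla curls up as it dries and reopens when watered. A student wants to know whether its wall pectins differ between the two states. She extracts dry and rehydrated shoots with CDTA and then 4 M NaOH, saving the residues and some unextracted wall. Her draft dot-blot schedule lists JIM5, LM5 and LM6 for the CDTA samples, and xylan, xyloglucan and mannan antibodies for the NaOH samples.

**Question 1. Which change to her schedule matters most, and why?**

She should give the NaOH samples first claim on every pectin antibody, then cover CDTA as stocks permit. Selaginella is a spikemoss, and spikemoss homogalacturonan, galactan and arabinan epitopes are released chiefly by alkali. Her schedule follows the pattern familiar from many flowering plants, and could yield faint dots in both states even if pectin is plentiful. Because support for the spikemoss pattern comes largely from one species, she should try all her antibodies, including those for hemicelluloses, on both extracts of a few dry and rehydrated samples.

**Question 2. Alkali removes methyl esters, and JIM5 prefers partially esterified homogalacturonan. Can she leave that combination out?**

She should keep it. JIM5 can detect homogalacturonan even after extraction in 4 M NaOH, so omitting it could discard most of its signal. Binding after alkali is not equally reliable in every laboratory, and she should run LM19 alongside it to detect unesterified homogalacturonan that JIM5 might miss. Neither antibody's NaOH signal can tell her whether drying altered esterification in the living shoot.

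**Question 3. How should she evaluate the blots before drawing conclusions?**

For each antibody and hydration state, she should take unsaturated dots representing equal starting wall mass and divide the NaOH signal by the sum of the CDTA and NaOH signals. This gives a semi-quantitative alkali share, which is not a proportion by weight. An extract can be dropped only if it contributes negligibly throughout.

She should verify unexpected binding by pretreating replicate blots with a rising series of doses of the appropriate polymer-specific enzyme. Authentic signal should diminish compared with buffer controls.

Any claim that pectin is scarce also requires sugar analysis of the original wall, the two extracts and the residue. Much can remain insoluble even after a day in each solvent, so extending the extraction is no remedy. Immunolabeling shoot sections can help reveal that remainder.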